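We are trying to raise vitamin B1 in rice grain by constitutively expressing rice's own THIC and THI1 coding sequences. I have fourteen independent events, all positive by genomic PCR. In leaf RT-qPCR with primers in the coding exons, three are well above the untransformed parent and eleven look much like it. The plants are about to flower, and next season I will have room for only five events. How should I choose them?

Keep all fourteen until you have measured the transgenes and the vitamin directly. Your primers add native and introduced transcripts together, so a gain in one can be cancelled by a loss in the other.

Arabidopsis carrying both genes can have ordinary totals alongside a more than tenfold rise in free thiamin. The apparent cause is reduced native expression. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch, and THI1 can decline without one, by an unknown route. The evidence is thin and comes from seedlings, so check whether it holds in rice as follows.

1. Collect leaves and developing grain from every event and the parent at a fixed hour and stage. Divide each sample between RNA and metabolite extraction.
2. Design an assay for each transgene against a transcribed feature found only in the construct. Parental cDNA must give no signal.
3. Run these beside your existing assays. Express totals relative to the parent, and transgenes relative to a weak but confirmed overexpressor. Never subtract across these scales. To see whether native expression has dropped, amplify an untranslated region that the construct lacks.
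4. Measure free thiamin, thiamin monophosphate (TMP), TPP, and the precursors HMP and HET by LC–MS/MS. Include mature grain in the form people will eat, since leaves cannot establish grain content.
5. Digest half of each extract with phosphatase. The increase over the untreated half gives the phosphorylated pools. Thiamin after digestion is total B1 and should equal untreated thiamin + TMP + TPP in moles.

Choose your five by grain vitamin content, supported by transgene expression. List free thiamin and total B1 separately, because thiamin can climb while TPP falls, leaving no nutritional gain. Plentiful HET with little HMP suggests that pyrimidine supply is limiting. Suspect silencing when an event lacks transgene transcript and its metabolites match the parent's.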